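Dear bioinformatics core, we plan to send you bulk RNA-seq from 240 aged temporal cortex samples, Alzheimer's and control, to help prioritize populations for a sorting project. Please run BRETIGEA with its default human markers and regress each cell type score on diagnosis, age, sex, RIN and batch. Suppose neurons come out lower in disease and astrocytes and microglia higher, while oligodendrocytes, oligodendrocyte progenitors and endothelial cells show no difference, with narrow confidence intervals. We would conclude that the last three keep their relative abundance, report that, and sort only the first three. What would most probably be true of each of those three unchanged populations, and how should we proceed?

With 240 samples and narrow intervals, low power is not the main worry, and your covariates cover the usual technical problems. The intervals describe the scores, however. BRETIGEA summarizes the dominant shared variation in each marker set, so a flat score means stable abundance only if that variation comes from the intended cells.

Mature oligodendrocytes are plentiful and have abundant, distinctive myelin transcripts, so their score should track them well. Variable white matter in the dissections could obscure a difference, but random variation of that kind would widen your intervals. Endothelial cells are scarce, yet their markers are distinctive enough to give a coherent vascular signal. Their state could change in disease, although a large abundance shift neatly canceled by altered expression seems less likely than rough stability.

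Progenitors are where I can most easily see a real change going unnoticed. They make up only a few percent of cells, and many genes enriched in them are also expressed by neurons, astrocytes or oligodendrocytes. In bulk tissue, those larger populations can supply most of the reads for such genes. With neurons falling and astrocytes rising, their contributions could offset each other and give a precisely flat score that says little about progenitors. More samples would only tighten the interval around the wrong quantity.

I would therefore expect oligodendrocytes and endothelial cells to be roughly stable in relative abundance, with moderate confidence, and you can report them as showing no detectable change. Progenitors may well have shifted, and I would not infer either stability or a direction from this score. Report them as unresolved and keep them on the sorting list with the first three until you have counted PDGFRA and OLIG2 double-positive cells in sections from a subset of cases and controls.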